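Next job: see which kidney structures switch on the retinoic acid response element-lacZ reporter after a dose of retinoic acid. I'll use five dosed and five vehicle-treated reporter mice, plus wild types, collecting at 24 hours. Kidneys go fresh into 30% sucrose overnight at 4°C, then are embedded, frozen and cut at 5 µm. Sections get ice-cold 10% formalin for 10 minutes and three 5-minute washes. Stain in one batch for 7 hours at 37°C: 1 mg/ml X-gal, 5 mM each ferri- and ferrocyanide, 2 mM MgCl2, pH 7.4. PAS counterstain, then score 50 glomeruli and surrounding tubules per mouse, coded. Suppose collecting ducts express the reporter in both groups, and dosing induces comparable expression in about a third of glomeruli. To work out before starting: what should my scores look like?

Kidney has plenty of its own β-galactosidase, especially in proximal tubules, which could be mistaken for reporter. That enzyme is lysosomal and works best at acidic pH, however. Staining at pH 7.4 for 7 hours strongly favours the bacterial enzyme, and the wild types in the same batch will show any residue. Background should be faint or absent and would not produce a glomerular signal confined to dosed reporter mice. The bacterial enzyme tolerates cold sucrose, freezing and ten minutes of cold formalin, so the scores should follow real expression.

Wild types should have essentially no blue glomeruli or collecting ducts. Vehicle-treated reporters should have blue collecting ducts, with zero or nearly zero positive glomeruli out of 50. Dosed reporters should have blue collecting ducts plus roughly 17 positive glomeruli out of 50. Sampling alone would spread individual mice over roughly 10 to 23, and counts may run a little lower if only a few cells per tuft express, since a thin section can miss them. Other tubules should stay near background.

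The blue product survives PAS, which will outline the tufts and distinguish proximal brush borders from collecting ducts. Those ducts also provide an internal positive control in every reporter kidney.

Compare the percentage of positive glomeruli per mouse, five against five. About a third versus almost none should separate clearly, identifying glomeruli as the newly responding structures, with collecting ducts already active at baseline.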